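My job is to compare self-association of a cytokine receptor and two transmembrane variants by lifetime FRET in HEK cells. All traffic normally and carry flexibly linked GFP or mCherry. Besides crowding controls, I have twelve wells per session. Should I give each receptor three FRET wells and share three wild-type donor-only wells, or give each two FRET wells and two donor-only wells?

The first layout buys precision by declaring three quantities equal without looking. If such a declaration is false, the calculation puts the discrepancy wherever it still has freedom. I remember this from free energy fitting, where pinning the noise to sampling error alone makes the curve contort itself to follow deviations that it should ignore.

With the baseline pinned, my only freedom is efficiency. A variant quenched from 2.7 to 2.3 ns has about 15% FRET, but against a 2.4 ns reference I would report 4%. Extra wells would only make me more confident of that false loss.

I'll take the second layout. A mutation far from the tag can shift the donor-only lifetime by the size of the FRET effect, even with normal trafficking, and nobody knows why or how often. I'll measure all three baselines each session with identical settings, and use each variant's own amplitude-weighted value. I would pool them only after showing agreement well within the difference I want to detect.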